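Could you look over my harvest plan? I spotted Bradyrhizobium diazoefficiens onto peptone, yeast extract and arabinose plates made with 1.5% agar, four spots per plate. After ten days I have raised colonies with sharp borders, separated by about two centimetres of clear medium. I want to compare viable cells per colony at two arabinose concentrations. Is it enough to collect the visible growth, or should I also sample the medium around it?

Collecting the visible growth is enough. The surrounding medium matters in soft swim agar, around 0.35%, where motile cells travel beyond the visible border and clear regions can contain 10⁷–10⁸ CFU/ml. Your plates are 1.5% agar, which is too firm for cells to swim through, so you need no outer transect or correction.

Lift each colony on a plug, suspend it thoroughly in a known volume and plate tenfold dilutions. Divide each count by the product of plated volume and dilution, then multiply by the suspension volume. Compare the two treatments using replicate plates.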